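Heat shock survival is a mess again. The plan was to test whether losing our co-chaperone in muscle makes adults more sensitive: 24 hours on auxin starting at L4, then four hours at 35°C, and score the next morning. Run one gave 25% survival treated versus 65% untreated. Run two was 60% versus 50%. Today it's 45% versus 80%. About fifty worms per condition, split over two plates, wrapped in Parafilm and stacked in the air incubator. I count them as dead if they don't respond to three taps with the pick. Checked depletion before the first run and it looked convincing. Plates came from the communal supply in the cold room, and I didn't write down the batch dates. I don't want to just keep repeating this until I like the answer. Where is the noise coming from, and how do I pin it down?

The likeliest culprit is uneven heating. Stacked plates in an air incubator warm at very different rates, and survival is so sensitive to heat dose that stack position could reverse your result. With two plates per condition, these runs don't settle the question either way.

I'd tackle things in this order:

1. Standardize the heat. Submerge sealed plates in a single layer in a circulating 35°C water bath. Failing that, use one layer on a preheated metal slab in the incubator, randomize positions and keep the door shut.
2. Pour your own plates. Agar depth changes warming, and auxin deteriorates with age and light. Make auxin and vehicle plates from one batch at a fixed volume, seed them together, store them dark and use them within two weeks. Check depletion in about ten siblings every run.
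3. Match the worms. Thermotolerance falls sharply in early adulthood, so pick mid-L4s by vulval shape from cultures kept fed at 20°C for three generations.
4. Tighten the scoring. Fifty worms gives you roughly ±14 percentage points from sampling alone. Use four plates of 30 per condition and score blind after exactly 24 hours of recovery. Check pharyngeal pumping and rescore at 48 hours, since muscle depletion could leave live worms unable to respond to taps.

The quickest diagnostic is to put a thermocouple in the agar of top, middle and bottom dummy plates in your usual stack. Also compare duplicate plates from your old runs, if you kept separate counts. Repeated gaps above about 30 points suggest position effects, while agreement within runs points toward plate batch or worm age.

Next, pilot two, three and four hours on untreated worms, because a bath heats much faster, and choose the duration giving 70 to 80% survival. Then commit to four independent runs, including TIR1-only worms with and without auxin, since auxin itself can alter stress resistance. Set exclusion rules beforehand and analyze the treated versus untreated difference paired by run.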